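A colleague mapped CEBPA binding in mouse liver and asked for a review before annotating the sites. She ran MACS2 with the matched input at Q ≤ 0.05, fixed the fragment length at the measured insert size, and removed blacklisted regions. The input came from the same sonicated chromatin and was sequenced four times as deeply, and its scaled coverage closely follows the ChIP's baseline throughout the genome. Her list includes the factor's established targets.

A control can create weak peaks when it is so sparse or uneven that it understates the ChIP's local background, giving MACS2 too low a bar. That is what would make a comparison with no-control calls informative. Here, however, the input is deep and already matches the ChIP baseline across the genome, so the underestimate that would produce such peaks is absent. Her input is doing its intended job of modeling background and exposing artifacts. She should keep the input-controlled list and proceed with annotation.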